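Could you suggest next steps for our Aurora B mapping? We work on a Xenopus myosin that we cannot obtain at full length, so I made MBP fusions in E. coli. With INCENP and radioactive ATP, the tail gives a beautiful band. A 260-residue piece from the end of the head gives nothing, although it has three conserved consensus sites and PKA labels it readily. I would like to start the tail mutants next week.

A bacterial fragment can be completely negative while a shorter stretch of the same protein is phosphorylated efficiently, probably because the longer one misfolds. The evidence is too sparse to say how common this is, so test your head region directly. The PKA result cannot settle it, because a different kinase may reach different residues.

1. Make a construct of about 120 residues containing the three sites and their flanks. It is fine to cut into the head, ideally at loops.
2. Note its solubility and run it next to the 260-residue piece, including kinase-dead, MBP-only and no-substrate reactions.
3. Subtract background and divide by moles of substrate. Keep the region if either construct reproducibly labels with active kinase alone. Otherwise, move the ends, and set it aside only when short, soluble constructs also fail.
4. Start your tail mutants, but give conserved sites in a positive head fragment the same priority. Brightness does not measure biological importance.
5. Identify the labeled residue by alanine substitution, then look for its phosphorylation on endogenous myosin, as your truncation may have uncovered it artificially.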